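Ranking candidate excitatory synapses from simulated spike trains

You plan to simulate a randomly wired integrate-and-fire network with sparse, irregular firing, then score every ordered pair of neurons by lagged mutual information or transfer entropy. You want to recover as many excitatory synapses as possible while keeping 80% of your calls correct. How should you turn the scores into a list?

Keep only positively correlated pairs, judged at a suitable lag, before setting any threshold. Both measures ignore sign, so anticorrelated pairs, most of them unconnected, crowd the top scores and force the threshold up. In this kind of network, with 20 ms bins, dropping them can give seven to nine times as many connections at 80% precision.

1. Choose the lag, because a real excitatory synapse can score negative at the wrong one. If timing is precise and delays vary, inspect cross-correlograms at about 1 ms for positive peaks at plausible delays. Try scanning lags and signing at each pair's peak, and check the whole pipeline against the simulated wiring.

2. Binarize the trains. For each pair, count the four combinations of source i's state and target j's state one bin later, or at the chosen lag. Call these n11, n10, n01 and n00, with the source first.

3. Multiply the score by the sign of n11·n00 − n10·n01 and keep the positive pairs.

4. Raise the remaining scores to the power that minimizes their skewness.

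5. Calculate background as i's mean outgoing score times j's mean incoming score, excluding the pair itself. Regress the scores on it and keep the residuals. Applied after signing, this should add nearly as many connections as signing did.

6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals. This adds little for information measures, but is decisive for lagged coincidence counts.

For further gains, fit a weighted sum of corrected measures on simulations at your bin width and test it on separate ones.

Inhibitory and unused synapses will be missed, and a negative score does not establish inhibition. Set your 80% threshold on the corrected ranking and report the pairs above it as candidate excitatory synapses.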